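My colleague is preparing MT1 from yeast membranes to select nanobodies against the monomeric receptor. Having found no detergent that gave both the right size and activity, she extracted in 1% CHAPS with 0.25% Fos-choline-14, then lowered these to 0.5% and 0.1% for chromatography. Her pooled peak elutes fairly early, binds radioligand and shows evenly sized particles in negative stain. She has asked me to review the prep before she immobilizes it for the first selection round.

Using mostly mild detergent and minimizing the harsh one is the customary way to protect a receptor, but here a four- to fivefold CHAPS excess promotes oligomers. These can bind ligand and look uniform, so neither observation qualifies the target. The early elution suggests that she could be selecting nanobodies against receptor clusters with some surfaces buried.

She should repeat the extraction with CHAPS cut to 0.1%, leaving Fos-choline-14 at 0.25% (w/v). Both columns should then contain 0.1% of each. The rule is to retain at least as much Fos-choline-14 as CHAPS. Although CHAPS alone needs about 0.5% to form micelles, it preserves binding at this lower level while Fos-choline-14 keeps the receptor dissolved. The buffers should also contain 1 µM D600 and cholesteryl hemisuccinate at a tenth of the detergent weight.

Before immobilizing anything, she should confirm later elution, monomer-sized particles and saturable binding in the same fractions. Even then, only about a tenth may appear active, so selected nanobodies will need checking against functional receptor.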